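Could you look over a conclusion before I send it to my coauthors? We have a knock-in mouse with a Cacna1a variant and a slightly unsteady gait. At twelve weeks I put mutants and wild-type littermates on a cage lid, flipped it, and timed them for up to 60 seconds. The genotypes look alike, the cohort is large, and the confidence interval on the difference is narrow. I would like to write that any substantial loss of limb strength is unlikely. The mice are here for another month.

An impaired mouse can stay under a lid as long as a healthy one by doing something much easier. While the healthy mouse roams, the impaired one may park itself, hang its hind paws over the bars and anchor its tail. Your narrow interval describes time on the lid, so it remains compatible with a large loss of strength. I would use the month as follows.

1. Repeat the lid test on camera, with feet and tail in view. Score time in motion, hind paw hooking and tail wrapping. If these differ by genotype, or most mice reach 60 seconds, you need a harder task. If there is no time for this pilot, book both tests.

2. Mount a metal rod, 3 mm across and about 90 cm long, between two posts roughly 60 cm over padding. It must be too thin to walk on. This change matters most, because the mouse loses its choice of holds and has to lift its hindquarters to get anywhere.

3. Let each mouse take hold, release it, and time it for up to 60 seconds on each of three trials. Note whether it gets its hind paws up, travels and reaches a post. Score arrival as success, or your quickest escapers will look weak.

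4. Analyze the trials separately, since controls may improve while mutants do not. Use Welch's test to allow for unequal variances, or treat successes as censored if there are many.

5. Confirm that most practiced controls succeed and that the times agree with the footage. Cross-check with foot slips on a beam. A good rotarod score would not rule out impairment.

The compensation has been described qualitatively in just one line, so let your videos decide whether it applies. With an unsteady mouse, rod failure could also reflect coordination or trunk control. For now, write that hang time did not differ, that compensation or the cutoff could hide weakness, and that strength is unresolved.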